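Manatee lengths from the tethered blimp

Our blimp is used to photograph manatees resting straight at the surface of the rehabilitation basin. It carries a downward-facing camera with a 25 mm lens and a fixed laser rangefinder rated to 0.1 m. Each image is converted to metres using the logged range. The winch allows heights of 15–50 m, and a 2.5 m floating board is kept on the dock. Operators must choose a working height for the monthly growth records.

1. Begin near 45 m. A short tether gives sharper pictures, but swaying and false water returns can push height error to several times the rating. An error of 0.3 m changes length by 2% at 15 m and only 0.7% at 45 m.

2. Photograph the board on separate ascents to several heights. The starting height is borrowed from limited drone evidence and needs checking on this rig.

3. Calibrate the lens, correct for tilt and smooth range spikes to remove avoidable error.

4. Calculate the mean and standard deviation (CV) of relative error at each height, because a good average can conceal wide scatter. Mark images repeatedly to find pixel error k.

5. Fit CV² = (s/H)² + (kpH/(fL))² + c² to estimate actual height error s and constant variation c. Enter height H, pixel pitch p, focal length f and target length L in metres.

6. Set the winch near √(Lfs/(kp)), within tested heights. Use the fitted s, since the rating tends to put the blimp too low.

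7. Recheck bias, spread and the visibility of snout and tail on another day, because animals are harder to mark than boards.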